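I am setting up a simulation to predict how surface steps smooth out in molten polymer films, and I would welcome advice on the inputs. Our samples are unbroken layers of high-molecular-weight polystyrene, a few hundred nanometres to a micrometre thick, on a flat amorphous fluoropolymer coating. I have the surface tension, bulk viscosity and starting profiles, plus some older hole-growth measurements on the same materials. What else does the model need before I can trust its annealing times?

Give the model a slip length of about 340 nm at the substrate. For polystyrene heavier than roughly 100 kg/mol, levelling on this coating has a plateau of 300–350 nm. It follows from aNe/n, the 0.3 nm monomer size times 517 monomers between entanglements, divided by an adsorption factor of 0.45 fitted for that Ne.

Avoid taking the value from your hole-growth data, since dewetting can give up to a hundred times more. Gentle flow probably leaves some chains adsorbed, though that is inferred. Equally, avoid zero or a few tens of nanometres, which is a short-chain figure. Either would make your predicted anneals much too long.

Integrate ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³], where b is slip length and v is surface tension divided by viscosity. Times should shrink by about 1 + 3b/h₀, taking h₀ at mid-step height. Even a micrometre film levels twice as fast.

To test the input, heat identical films on silicon and fluoropolymer together. Extract v from silicon with b = 0, then adjust only b for the other. The equation formally assumes b is much smaller than h, so fitted values may run up to about 30% low.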